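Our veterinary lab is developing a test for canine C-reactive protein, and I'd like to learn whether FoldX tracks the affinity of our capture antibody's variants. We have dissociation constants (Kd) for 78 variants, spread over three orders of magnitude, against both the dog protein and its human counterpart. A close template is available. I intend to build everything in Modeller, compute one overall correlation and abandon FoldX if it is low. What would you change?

All your structures would come from Modeller, so a low correlation could reflect the models as much as the score. For the antibody VRC01 with two related antigens, building in Rosetta roughly doubles FoldX's correlation with affinity. That isn't established for your antibody, but if it carries over, you could discard a useful tool. Compare the builders first.

1. Reserve 20 variants, leaving 58 that cover the affinity range.
2. Build about ten models per variant and antigen in both Modeller and Rosetta. Use the same template and minimization, and run FoldX's RepairPDB on every model before scoring.
3. Average each variant's scores and correlate the averages with binding free energy, ΔG = RT ln Kd, where R is the gas constant, T is in kelvin and Kd is molar.
4. Do this for the dog and human proteins separately. A score offset between antigens can reverse the sign of an overall correlation.
5. Plot correlation against the number of models averaged, and continue to twenty if it is still climbing.
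6. Resample variants with replacement a few thousand times, recalculating the difference between builders on each draw. The middle 95% of those differences gives an interval, which guards against trusting a few extreme variants.

If the interval is too broad to interpret, measure more variants. If the difference is clearly small, keep the cheaper builder, and try another score if both correlations are poor. If one builder clearly wins, pair it with FoldX and confirm on the reserved variants.

*What makes the builders differ, and would knowing change this plan?*

The cause lies in the building protocol, but the mechanism is unsettled. Modeller's more uniform models might cover too few conformations, or relaxation settings might be responsible. Either way, the comparison measures the protocols you would really use. Record their settings and run both.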